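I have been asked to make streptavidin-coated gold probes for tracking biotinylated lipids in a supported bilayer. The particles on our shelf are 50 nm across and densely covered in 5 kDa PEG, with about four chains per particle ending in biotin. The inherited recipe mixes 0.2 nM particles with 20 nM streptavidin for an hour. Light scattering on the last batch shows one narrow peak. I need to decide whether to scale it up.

Most people would trust the hundredfold excess and proceed. But my biotins are probably buried among equally long chains, which can cut the association constant to roughly 10²–10³ M⁻¹s⁻¹. Occupancy, 1 − exp(−kCt), would then be only 1–7% at this concentration and time, leaving most probes empty. I will keep the 5 kDa tether and switch the background to 3 kDa. Since size cannot reveal loading, I will compare washed batches at equal particle concentration by their capture rates on a biotin surface, against a saturated reference with protruding biotins.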